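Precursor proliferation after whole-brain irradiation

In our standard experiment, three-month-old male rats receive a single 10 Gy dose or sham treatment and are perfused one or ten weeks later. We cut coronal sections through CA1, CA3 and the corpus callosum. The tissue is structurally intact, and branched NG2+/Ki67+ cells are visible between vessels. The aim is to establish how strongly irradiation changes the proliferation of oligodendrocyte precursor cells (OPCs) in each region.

The one-week collection coincides with a roughly eightfold surge in dividing microglia, which can occur even while total microglial density falls. These cells can label for NG2, and most stay branched, so neither shape nor the absence of a lesion identifies an OPC. Pooling them tends to exaggerate a real OPC response. Steps 1 and 3 matter most.

1. Co-label Ki67, NG2 and Iba1 in irradiated rats and age-matched shams. Do not substitute CD68, which is undetectable in many microglia.
2. Acquire confocal stacks at about 0.5 µm intervals. Require signal around the Ki67+ nucleus itself, because NG2+ processes often rest against microglia.
3. Assign every Iba1+ cell to microglia/macrophages, whatever its NG2 signal. Classify nonvascular NG2+/Iba1− cells as presumptive OPCs. Avoiding vessels removes pericytes but leaves parenchymal microglia.
4. Verify identity on extra sections with NG2, Iba1 and PDGFRα. Almost every NG2+/Iba1− cell should express PDGFRα.
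5. Tabulate both dividing populations per cubic millimeter by region, age and time point. Dividing OPCs start about ten times sparser in gray matter, so contamination probably weighs more there. Expect both responses to have largely faded by ten weeks.
6. Determine c, the Iba1+ share of NG2+/Ki67+ cells, in each group. Multiply the pooled fold change by (1 − c_irradiated)/(1 − c_sham) to correct it. There is no established value of c to borrow, and agreement between blinded counters cannot expose an error they share.

If tissue cannot be restained, describe the counts as proliferating NG2+ cells that may include both OPCs and microglia. Panels that already exclude microglia, such as PDGFRα with Olig2, need no correction. Even corrected counts do not show that the OPC population grew or produced oligodendrocytes.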